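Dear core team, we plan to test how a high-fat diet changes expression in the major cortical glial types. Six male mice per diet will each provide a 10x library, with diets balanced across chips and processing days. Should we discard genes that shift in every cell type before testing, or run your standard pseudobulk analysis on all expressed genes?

A change common to unrelated cells can indeed be the signature of a preparation, since they all pass through it together. Cmss1 and Cdk8 can rise that way in a mouse library, so they join Gm42418 and Malat1 among subclustering exclusions. With one library per diet, such a rise would be indistinguishable from a dietary effect.

That confusion requires library and diet to coincide, and you have six independent, balanced libraries on each side. A quirk in one adds to the variation within its group, which the test takes into account. Discarding shared changes could meanwhile erase real systemic effects of the diet.

Please take the standard route. We'll sum counts by mouse and cell type, and test all expressed genes with mice as the replicates.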